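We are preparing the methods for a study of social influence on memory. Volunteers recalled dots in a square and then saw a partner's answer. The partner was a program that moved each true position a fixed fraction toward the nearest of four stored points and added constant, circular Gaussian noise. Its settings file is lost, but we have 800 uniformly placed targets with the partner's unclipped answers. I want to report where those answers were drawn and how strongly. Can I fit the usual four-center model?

Yes. That model causes trouble when the number and shape of the attracting regions are unknown, as they are in human recall. It can then undercount them, and you would map the density by passing responses from person to person. Your answers came from a program with exactly four stored points, so the count is known and the model matches the process. An ordinary prototype fit is right.

1. Put the targets and the partner's answers in the same coordinates, with the square running from 0 to 1 on each axis.
2. Write each answer as r = (1 − w)x + wp + e, where x is the target, p is the stored point nearest to it, w is the fraction moved, and e is the noise.
3. Start the four points at the quadrant centers. Minimize the summed squared distance between predicted and logged answers over their eight coordinates and w, keeping w between 0 and 1. Reassign targets to their nearest point as the estimates move. With this noise, least squares gives the maximum likelihood estimate.
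4. Repeat from a few dozen random starts and keep the best solution, because changing assignments can create local minima.
5. Estimate the noise variance per axis as the residual sum of squares divided by 2N − 9, where N is your 800 trials.
6. Plot the residuals against target position. They should center on zero with similar spread everywhere. If they show a pattern, check the coordinate conversion and the optimization.
7. Resample whole trials and refit to obtain confidence intervals, matching the points by location between fits. Expect wider intervals on their positions if the pull was weak.

Report the four locations, the fraction and the noise level, and explain that they were recovered from the logs as estimates of the partner's settings.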